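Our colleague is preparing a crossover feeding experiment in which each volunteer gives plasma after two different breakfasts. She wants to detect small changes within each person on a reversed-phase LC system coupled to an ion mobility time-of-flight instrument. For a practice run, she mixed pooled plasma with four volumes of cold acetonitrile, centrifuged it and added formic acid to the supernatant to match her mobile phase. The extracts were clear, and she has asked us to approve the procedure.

The acid comes too late. Metabolites bound to proteins may already be in the discarded pellet, whichever instrument follows, and acidifying the supernatant does not restore signal. She should mix 90 µL of plasma with 10 µL of 10% aqueous formic acid, keep it briefly on ice, and only then add 400 µL of cold acetonitrile. This gives the necessary 1% before precipitation; lower concentrations underperform. Both polarities should gain intensity, with precision improving chiefly in positive mode. Gains may vary between laboratories, so she should confirm them on five pooled replicates per preparation.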